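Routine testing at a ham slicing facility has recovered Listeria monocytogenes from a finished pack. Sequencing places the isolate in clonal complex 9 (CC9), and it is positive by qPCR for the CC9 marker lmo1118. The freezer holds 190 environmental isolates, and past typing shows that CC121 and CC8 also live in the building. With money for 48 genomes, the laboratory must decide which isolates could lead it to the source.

Start with one marker-positive ancestor. As it spreads, some descendants can lose lmo1118 while barely changing elsewhere. Hence:

Negatives = other complexes + undetected CC9.

A positive reference cannot make the last term zero, so discarding negatives risks discarding matches. Instead, subtract isolates clearly positive for another complex:

Remainder = unidentified others + undetected CC9.

This subtraction preserves matches only if assignments are right, so set cycle threshold cutoffs just above your own early true positives, checked against known negatives. Sequence the remainder alongside selected CC9 positives, then compare whole genomes with the reference.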